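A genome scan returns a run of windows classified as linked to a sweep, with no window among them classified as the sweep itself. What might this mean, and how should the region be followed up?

Most likely there is a sweep in or near the run whose centre was misclassified because it is old, soft, incomplete or straddling windows. The centre may also have been filtered out, or background selection, low recombination or demography may be mimicking sweep flanks.

1. Plot the class probabilities. Sweep probability peaking mid-run suggests a narrowly missed centre.
2. Check coverage, masking and assembly gaps for missing windows, and inspect the flanks.
3. Look for a common focus in diversity, Tajima's D, H12 and SweepFinder2.
4. If training used only completed sweeps, partial hard sweeps can resemble flanks and be called linked. This may not hold for your classifier, so test centred simulations of them. If confirmed, retrain with partial and linked partial classes.
5. Rerun with shifted and larger windows, retraining for the new size.
6. Check recombination maps and local PCA for cold spots or inversions, and test simulations with realistic demography and background selection.

If no centre emerges, report the whole interval as an unresolved candidate without naming a target gene.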